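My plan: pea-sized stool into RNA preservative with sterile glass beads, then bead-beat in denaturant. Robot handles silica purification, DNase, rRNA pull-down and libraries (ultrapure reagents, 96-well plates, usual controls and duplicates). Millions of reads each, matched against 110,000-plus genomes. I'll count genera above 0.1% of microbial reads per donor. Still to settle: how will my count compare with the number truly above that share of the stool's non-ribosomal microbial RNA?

Let's imagine that the count comes out wrong while the blanks are clean and the duplicates agree, and ask what could have moved genera across the line. At a few million microbial reads, 0.1% means a few thousand reads, so we need something systematic.

We might suspect nucleic acid from the collection tube or beads, since sterile does not mean free of RNA and an extraction blank may never touch the kit. But a pea-sized stool contains roughly ten billion microbes and yields micrograms of RNA. One contaminating genus would have to supply something like nanograms to reach our threshold, far above ordinary reagent traces, and DNase removes most contaminating DNA. Even a genus at 10% in a neighbouring well would need about 1% carryover, which would be a real handling failure.

Next we have unequal lysis, which duplicates would reproduce faithfully. Tough-walled organisms can be under-recovered, but bead beating in denaturant is the appropriate way to limit that. A remaining twofold shortfall would lose only affected genera lying between about 0.1% and 0.2%, while lifting some easily lysed ones over the line. That changes the borderline membership more than the total.

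Finally, matching can miss an unrepresented genus or credit shared sequences to a relative. With over 110,000 genomes, common human gut genera should be well covered, and genus assignment is fairly forgiving as long as ambiguous reads are not counted several times.

We should therefore expect a count close to the true number, roughly within a handful of genera per donor and perhaps slightly low where organisms are hard to lyse or poorly represented. Contamination should not appreciably inflate it at 0.1%, and the plan can go ahead as described.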